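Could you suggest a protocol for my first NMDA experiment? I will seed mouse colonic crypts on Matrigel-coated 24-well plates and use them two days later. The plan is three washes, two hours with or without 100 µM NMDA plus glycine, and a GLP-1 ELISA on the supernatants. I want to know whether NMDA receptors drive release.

NMDA protocols usually omit Mg²⁺ to unblock the receptor, but established adherent crypts can detach rapidly without it. First run spare wells through your whole assay at 0 and 1.2 mM MgCl₂, matching temperature, pH and handling. Count attached crypts in the same fields before and afterwards. If both sets hold, with normal viability and secretion, omit Mg²⁺. If only the Mg²⁺-free set lifts, try 1.2, 0.6, 0.3 and 0.1 mM and use the lowest tolerated level, though residual block may hide a response. If you need zero and they won't hold, use GLUTag cells, which tolerate it.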